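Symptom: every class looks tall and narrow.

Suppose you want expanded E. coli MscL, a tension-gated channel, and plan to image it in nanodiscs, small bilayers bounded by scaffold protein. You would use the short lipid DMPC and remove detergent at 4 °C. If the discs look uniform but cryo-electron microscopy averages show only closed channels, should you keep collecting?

Remedy: Rebuild the discs with DSPC, a long, saturated lipid. Although DMPC normally forms thinner membranes, it leaves E. coli MscL closed in nanodiscs, even after cold detergent removal. DSPC flattens and partly expands the channel.

Mix channel, MSP1D1 scaffold and detergent-dissolved DSPC at a 1:1:80 molar ratio for 40 minutes at room temperature, then apply Bio-Beads overnight at 4 °C and purify. Prepare closed controls with the lipid DOPC alongside. Compare averaged side views from short sessions, and resume large-scale collection when only the DSPC particles are flattened.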